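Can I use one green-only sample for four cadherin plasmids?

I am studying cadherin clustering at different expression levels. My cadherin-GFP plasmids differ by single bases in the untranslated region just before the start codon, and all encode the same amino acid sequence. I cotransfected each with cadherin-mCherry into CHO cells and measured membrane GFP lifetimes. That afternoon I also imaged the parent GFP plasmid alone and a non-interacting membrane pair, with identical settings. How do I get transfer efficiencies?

Yes, use your one reference. Separate baselines are needed when the donor-tagged proteins differ, since even a remote amino acid substitution can come with a lifetime shift that rivals FRET. Your base changes are untranslated, so every plasmid makes the same donor protein.

Calculate E = 1 − τDA/τD with amplitude-weighted lifetimes, taking τDA from each cotransfection and τD from that afternoon's parent GFP sample. Then compare with your non-interacting pair at similar measured surface density, because higher expression can increase transfer through crowding alone.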